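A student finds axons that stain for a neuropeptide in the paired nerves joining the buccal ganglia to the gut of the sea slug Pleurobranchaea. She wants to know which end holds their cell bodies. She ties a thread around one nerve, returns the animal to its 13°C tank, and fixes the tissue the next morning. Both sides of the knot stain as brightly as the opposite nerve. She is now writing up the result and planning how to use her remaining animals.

**1. How does such an even staining pattern arise?**

The antibody detects peptide already stored along the axons, as well as any delivered since surgery. Fast axonal transport suggests that peptide should pile up at a tie overnight, but visible buildup may never appear. Meanwhile, axons cut off from their cell bodies can keep staining for days, probably until they degenerate. Her result fits either origin and is inconclusive.

**2. What should she do with the remaining animals?**

Above all, she should wait longer. The Aplysia esophageal nerve needs three days at about 15°C. That figure rests on limited evidence for one peptide, so her species needs its own time course, perhaps three, five and seven days.

She should keep each anesthetized animal in cooled, aerated seawater and expose the nerves through a small incision. She then ties one with 6-0 silk, halfway between the ganglion and the first branches, tightly enough to effectively sever it. The other remains untied. She sutures the wound, seals it with cyanoacrylate, and checks that feeding resumes.

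At each interval, she removes the ganglia with both nerves attached, fixes them overnight, and immunostains. A starting fixative is 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer.

**3. How should she interpret and confirm the staining?**

She should look for loss along each segment relative to the untied nerve, since comparing only across the knot cannot separate loss from buildup. Fading on the ganglion side indicates mostly peripheral cell bodies, while fading on the gut side would indicate central ones. The connected side need not brighten. Leftover staining may reflect incomplete degeneration or axons of the opposite origin.

To confirm, she should backfill the nerve with biocytin toward the suspected source and immunostain for double-labeled cells. Small neurons fill poorly, so she will need several preparations.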